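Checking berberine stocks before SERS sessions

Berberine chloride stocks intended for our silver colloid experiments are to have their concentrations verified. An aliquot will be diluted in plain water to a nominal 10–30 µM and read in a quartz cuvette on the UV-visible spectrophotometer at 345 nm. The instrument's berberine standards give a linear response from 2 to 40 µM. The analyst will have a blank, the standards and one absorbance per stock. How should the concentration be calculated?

The cuvette contains no silver, and the reading is absorbance. Berberine's loss of signal above about 1 µM occurs in SERS on hydroxylamine-reduced colloid, so it does not affect this check.

1. Blank with water to remove the solvent and cuvette contribution.
2. Fit absorbance against standard concentration, since more berberine absorbs more light throughout this linear range.
3. Subtract the intercept from the sample reading and divide by the slope. One reading gives one concentration, so no dilution series is needed.
4. Multiply by the dilution factor and label the stock with that value.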